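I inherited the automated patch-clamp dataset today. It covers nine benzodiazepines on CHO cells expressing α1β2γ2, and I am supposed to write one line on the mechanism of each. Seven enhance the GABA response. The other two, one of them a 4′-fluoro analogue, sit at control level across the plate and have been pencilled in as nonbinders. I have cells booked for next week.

Can I really say they don't bind? I only have net currents. Silent binding would look identical, as would classical-site potentiation cancelled by inhibition elsewhere. That 4′ halogen makes me suspect cancellation. Diazepam competition won't decide it, since either could reduce the current.

So both need full curves, 1–3000 nM, with and without 3 µM flumazenil. The seven potentiators can start with flumazenil checks near EC50 and EC80. I'll pre-apply, use EC10 GABA, confirm that diazepam potentiation is abolished, and take fresh wells if washout drags.

My key number is I(GABA + flumazenil + compound) / I(GABA + flumazenil), corrected against time-matched wells. I'll believe inhibition if it falls with concentration over at least four independent experiments and the plateau's confidence interval excludes 1. If it stays flat too, diazepam competition comes next.

Even with a fall, I can only write "consistent with opposing actions," since support for masking is thin. Inhibition without flumazenil in receptors lacking a functional benzodiazepine site would strengthen my case.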